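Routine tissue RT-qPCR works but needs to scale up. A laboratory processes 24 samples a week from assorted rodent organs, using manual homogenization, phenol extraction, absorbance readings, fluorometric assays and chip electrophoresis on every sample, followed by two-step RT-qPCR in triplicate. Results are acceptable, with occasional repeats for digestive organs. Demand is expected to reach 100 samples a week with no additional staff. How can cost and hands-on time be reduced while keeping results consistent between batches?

The best route is batch bead milling, 96-well magnetic bead extraction, reduced QC and duplicate qPCR in 384-well plates. Homogenization and extraction will save the most labor, so change those first.

- Collect 10 to 20 mg of tissue, or about 5 mg of spleen, into prelabeled, freezer-safe bead tubes and snap freeze. Add guanidine lysis buffer before thawing and mill for two rounds of about two minutes at 25 Hz.
- Dissect digestive organs first, since their RNases probably explain the repeats. Flush gut with cold PBS and homogenize pancreas immediately.
- Extract with a DNase step, ideally on a KingFisher or similar processor. Silica plates are a good alternative on a smaller equipment budget. Keep phenol for pancreas and fatty tissues, and add proteinase K for heart, muscle and skin.
- Quantify once by plate absorbance, reserving fluorometry for samples below about 20 ng/µL. Run chips on digestive organs, new tissue types, outliers and a rotating 10% of the rest. The cheaper Qubit RNA IQ assay may overrate badly degraded RNA from RNase-rich tissue such as pancreas, so substitute it only if it tracks RIN and reference gene Ct in both intact and badly degraded samples of that tissue.
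- Reverse transcribe a fixed input, such as 500 ng, with one master mix. One-step RT-qPCR is quicker if there are only a few targets and no need to bank cDNA.
- Run 10 µL duplicates using an electronic multichannel pipette, repeating pairs more than 0.5 cycles apart. Keep triplicates for targets beyond about cycle 30, and consider multiplex probes for a fixed panel.

For consistency, include a blank and an aliquot of pooled lysate in each extraction batch, a no-RT control in each RT batch, and a pooled cDNA calibrator and no-template control for each assay on every plate. Investigate control shifts above about 0.5 cycles. Validate two or three reference genes per tissue, buy large reagent lots, and spread experimental groups across batches.

Before switching, run about 24 split samples through both workflows, including the difficult organs, and compare integrity, fold changes and hands-on time. Keep phenol for any tissue that performs worse, and finish ongoing studies with their original method.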